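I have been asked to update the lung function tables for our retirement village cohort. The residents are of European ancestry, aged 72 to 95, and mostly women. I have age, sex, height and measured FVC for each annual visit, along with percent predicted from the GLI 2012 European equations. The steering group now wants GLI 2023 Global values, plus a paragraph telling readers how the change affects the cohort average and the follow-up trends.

My first thought is that everyone will gain points, since Europeans have the largest predicted volumes and pooling should lower the denominator. But GLI 2023 was refitted, so the old predictions do not bound it. Each ancestry group received one weight per sex across all ages, and Europeans still dominate the oldest weighted data. The curve apparently absorbs that changing mix as slower aging.

At average height, its predicted FVC exceeds even the 2012 European value after about 78 in women and 91 in men. That matters most here, because so many of our residents are elderly women.

First, I will evaluate both equations over our ages and heights, separately by sex, and mark where they cross. I expect earlier crossings in taller residents.

Next, I will convert each record using new percent predicted = old percent predicted × old prediction / new prediction. Residents beyond their crossing will lose points, those near it will barely move, and younger ones will gain. Our mean could fall, so I will break the change down by age and sex.

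For the trends, I will calculate 100 × [P(age) − P(age + 1)] / P(age), where P is predicted FVC. All the 2012 groups must give the same relative decline, or my code is wrong. Over ages 65 to 95, the 2023 decline should be about a third smaller in women and a quarter smaller in men. A resident tracking the old curve will therefore show a sinking z score that could pass for disease.

Finally, I will rerun everything with GLI 2012 Other, which averages the four groups while keeping their age trajectory. GLI 2023 is the recommended reference, so I will report both if conclusions differ. If I can get the reference counts, I will also check whether each group's share, its weight × count divided by the sum across groups, trends over age bands.

My paragraph should say that the weighting explanation is unconfirmed and that both references have sparse data at these ages.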